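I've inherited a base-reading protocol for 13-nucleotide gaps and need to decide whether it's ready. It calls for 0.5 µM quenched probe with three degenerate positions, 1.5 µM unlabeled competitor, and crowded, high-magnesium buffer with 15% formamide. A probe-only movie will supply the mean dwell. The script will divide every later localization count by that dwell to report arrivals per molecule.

One duration is being carried from a mixture with no rival into mixtures full of one. That assumes a challenger waits for the site to empty. It may instead hurry the occupant off, in which case the borrowed duration is too long.

I'd then be dividing by too large a number. Arrivals would come out too low, especially with the matched competitor, and I'd credit blocking with more than it does.

With 8-nucleotide gaps, 100–600 nM complementary oligo can markedly shorten probe dwell despite having no designed toehold. Active displacement is plausible but unproven. Other labs' findings are mixed and my gap is longer, so I can't assume either the effect or its size.

I'll add a check before signing off. On a known target, I'll run matched and single-mismatch competitors separately at 0, 0.1, 0.5 and 1.5 µM. Each movie gets its own dwell fit, with two exponentials if needed, plus a localization total and a direct count of arrivals. I'll finish without competitor to test for site loss. Unless the dwells are flat, the script must use each condition's own mean.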